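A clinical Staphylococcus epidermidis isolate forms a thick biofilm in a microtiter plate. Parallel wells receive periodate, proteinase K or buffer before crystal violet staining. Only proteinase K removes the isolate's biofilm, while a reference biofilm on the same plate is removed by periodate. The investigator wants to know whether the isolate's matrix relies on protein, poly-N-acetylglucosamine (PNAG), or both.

**1. What can be concluded so far?**

Protein contributes, but the role of PNAG is undetermined. A biofilm can require both and still survive periodate, which probably opens sugar rings without breaking the chain. The reference shows that the reagent is active, but not that it detaches all PNAG-dependent biofilms.

**2. Which experiment answers the question?**

Cleave PNAG directly by exposing washed wells to 20 µg/ml dispersin B for 30 minutes at 30°C. Stain and compute 100 × (1 − treated/control) from blank-corrected readings with a matched buffer control. Removal clearly beyond replicate variation makes this a mixed matrix. If demonstrably active enzyme removes nothing and an anti-PNAG blot is negative, the biofilm is protein-dependent and PNAG-independent. A positive blot without detachment shows production but no demonstrated structural role.

**3. Does periodate miss PNAG everywhere?**

No general error rate is known, and some labs find all their tested biofilms sensitive. Check locally by running both reagents together and looking for blot-positive biofilms that dispersin B detaches and periodate leaves behind.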